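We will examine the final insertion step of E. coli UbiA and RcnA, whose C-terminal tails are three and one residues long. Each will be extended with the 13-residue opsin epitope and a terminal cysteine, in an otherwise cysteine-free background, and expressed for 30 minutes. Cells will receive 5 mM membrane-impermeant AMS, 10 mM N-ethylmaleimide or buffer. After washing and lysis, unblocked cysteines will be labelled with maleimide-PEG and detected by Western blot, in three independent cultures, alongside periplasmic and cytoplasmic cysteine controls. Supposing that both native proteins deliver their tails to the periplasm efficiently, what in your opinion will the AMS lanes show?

A periplasmic cysteine is blocked by AMS and escapes PEG labelling, whereas a cytoplasmic one remains free and shifts. The question is whether tagging preserves the native location.

The epitope and cysteine lengthen the tails from three and one residues to seventeen and fifteen. These final helices leave the ribosome only after termination and must insert post-translationally, probably through YidC, which favours short tails of low polarity. Fourteen added residues, including polar and charged groups, multiply the material that must cross. Some proteins tolerate this epitope, but it is a major change for tails this short.

The reagents are less worrying. AMS passes through outer membrane porins, but leakage inward or carryover into lysis could falsely block cysteines, which the cytoplasmic control would reveal. Periplasmic oxidation could prevent PEG labelling, which the buffer lane would reveal. Neither control tests the tag.

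The AMS lanes will therefore most likely show substantial PEG-shifted protein, closer to the buffer lanes than to the unshifted N-ethylmaleimide lanes, although the fraction needs measuring and may differ between proteins. This would reflect tag-impaired insertion. Native insertion should be tested with only a cysteine added to each tail and the detection epitope moved to a tolerant N-terminal or cytoplasmic site.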